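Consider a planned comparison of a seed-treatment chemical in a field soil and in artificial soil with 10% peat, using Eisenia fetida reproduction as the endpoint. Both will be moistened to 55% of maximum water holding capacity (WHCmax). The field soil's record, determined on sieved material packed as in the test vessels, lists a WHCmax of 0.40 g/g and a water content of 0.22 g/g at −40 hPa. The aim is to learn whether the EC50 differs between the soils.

A shared percentage of WHCmax causes trouble when it puts the soils being compared at different suctions. Artificial soil with 10% peat is near pF 1.6 (−40 hPa) at 55%, whereas many natural soils need roughly 65–80%. In such pairs, the conventional setting changes water availability together with soil type.

Here the soil record settles the matter. Dividing 0.22 by 0.40 gives 55%, so this field soil reaches pF 1.6 at precisely the planned moisture. The figure was obtained at the packing used in the test and therefore applies to the vessels. Setting water by percentage and setting it by suction give the same result, and raising this soil to 70% would only spoil the match.

For 500 g of dry field soil, the total water required is 110 g, including what the soil already contains and what arrives with the dose. Check worm-free vessels after two days and maintain water content within 10% of the target value. Run both soils at 55% and compare their EC50s in the ordinary way.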